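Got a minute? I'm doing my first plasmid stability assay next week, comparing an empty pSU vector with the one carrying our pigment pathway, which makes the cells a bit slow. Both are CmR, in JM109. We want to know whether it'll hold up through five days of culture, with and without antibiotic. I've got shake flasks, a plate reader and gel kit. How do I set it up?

I'd passage daily and plate to measure both plasmid retention and pigment production, since cells can stay resistant while losing the pathway.

- Grow three colonies per construct overnight with about 10 µg/ml chloramphenicol, and use that dose throughout. With burdensome pSU constructs, higher doses can select for IS10, a mobile element JM109 can carry, inserted just upstream of cat. Wash, then split each into medium with and without antibiotic, giving 12 flasks. Sample for day 0.
- Dilute 1:1000 every 24 hours, say 10 µl into 10 ml, under your production conditions. Five days gives about 50 generations.
- Each day, spread 100 µl of the 10⁻⁵ and 10⁻⁶ dilutions on plain LB. Patch 50 to 100 colonies per flask onto chloramphenicol and plain plates, scoring resistance and colour. Include inducer if colour requires it.
- Read OD600 and pigment per OD, using the empty vector as background, and freeze a glycerol sample.
- On day 5, miniprep and digest a few coloured and pale resistant colonies beside the starting plasmid. Size the backbone as well as the insert. An extra 1.3 kb there suggests IS10, which sequencing can confirm.

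Plot the percentages resistant and pigmented against generations. Sensitive colonies indicate plasmid loss, while pale resistant ones suggest a mutated pathway, which is the likelier failure under antibiotic. Sequence any pale clones that digest normally.

Do a trial plating this week to check dilutions, how long colour takes to develop and that 10 µg/ml stops plasmid-free JM109, raising the dose only as far as needed. Choose your pass mark beforehand, such as 90% still producing.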